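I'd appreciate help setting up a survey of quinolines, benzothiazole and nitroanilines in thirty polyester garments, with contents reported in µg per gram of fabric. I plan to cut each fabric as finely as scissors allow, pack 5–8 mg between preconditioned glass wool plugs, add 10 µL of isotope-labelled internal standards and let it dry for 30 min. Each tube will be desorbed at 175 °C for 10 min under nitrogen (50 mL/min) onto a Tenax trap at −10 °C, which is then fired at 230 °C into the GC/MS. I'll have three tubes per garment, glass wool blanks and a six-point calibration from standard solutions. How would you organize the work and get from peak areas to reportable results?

Small molecules sit in polyester's amorphous regions, which become mobile above the glass transition, roughly 70–80 °C. Whether ten minutes empties an unmelted fibre therefore depends on diffusion. At 175 °C, a rough diffusion coefficient of 10⁻⁹ to 10⁻⁸ cm²/s and a fibre radius of 7 µm give release time constants of about 10–90 seconds. Your heating should remove most of each compound, so the conditions are reasonable.

Run the calibration first, spiking standards onto glass wool with the same internal standard amount and drying time. Use a few garments to confirm that the range fits, and desorb those tubes again as your routine carryover and completeness check. Then randomize the ninety tubes across batches, placing each garment's replicates on different days. Include a blank and a mid-level standard about every ten tubes.

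Identify each compound by retention time and qualifier ion ratios. Divide its quantifier area by that of its labelled analogue, or the closest match, and fit this ratio against nanograms per tube, using 1/x weighting for a wide range. Convert sample ratios to nanograms, subtract the mean blank and divide by fabric mass. Since ng/mg equals µg/g, 30 ng from 6.0 mg is 5.0 µg/g.

Report each garment's mean and standard deviation. Set detection and quantification limits from replicate blanks or low spikes, flag results below them, and repeat over-range samples with less fabric.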